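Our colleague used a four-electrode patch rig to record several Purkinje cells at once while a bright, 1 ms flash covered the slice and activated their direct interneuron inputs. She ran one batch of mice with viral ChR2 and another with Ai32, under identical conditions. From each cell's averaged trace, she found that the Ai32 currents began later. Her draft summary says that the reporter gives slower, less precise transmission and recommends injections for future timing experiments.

Review: The averages support "later", but they cannot support "less precise". An average conceals how onset varies between sweeps, and a longer latency does not imply greater variation. With a bright flash, weakly expressing axons can fire after an extra delay that is almost the same each time. Recording four cells together does not alter this. The expected result is a shifted mean with equally low jitter.

She should return to the raw sweeps, mark the interval from light onset to current onset in each, and check for drift. Each cell then yields a mean and a standard deviation. Because simultaneously recorded cells share inputs, she should summarise these by slice or animal, then compare the two measures separately with Mann–Whitney tests and confidence intervals.

If the standard deviations overlap at low values, the summary should say that onset was delayed with no detectable loss of precision, and the recommendation should be dropped. Evidence for this pattern comes from a different pathway, so her reanalysis is the real test. Any excess jitter calls for a light-power series.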